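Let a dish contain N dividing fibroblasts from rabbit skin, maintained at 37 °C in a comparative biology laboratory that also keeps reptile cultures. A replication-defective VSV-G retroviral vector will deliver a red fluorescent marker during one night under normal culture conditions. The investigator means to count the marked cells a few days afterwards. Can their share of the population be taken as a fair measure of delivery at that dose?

To become marked, a cell must take up the vector, integrate its gene and express it. Call the probability of uptake u, and the probability of completing the remaining steps after uptake q. We expect N × u × q marked cells. Provided that marked and unmarked cells multiply alike, the later fraction is:

f = live red cells ÷ all live cells ≈ u × q.

Thus f describes delivery under the conditions of infection. It undersells a vector if those conditions depress the product. This happens in loggerhead turtle fibroblasts at their growth temperature of 26 °C, which is why they spend 12–20 hours at 37 °C with the vector before going back.

Now insert the rabbit culture's temperature, 37 °C. It is already appropriate for uptake and for the vector's enzymes, so neither u nor q suffers from cold. There is no separate infection temperature to find.

Infect overnight in the usual incubator at biosafety level 2, renew the medium, set the fluorescence threshold with untreated cells and report f as the transduction efficiency.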